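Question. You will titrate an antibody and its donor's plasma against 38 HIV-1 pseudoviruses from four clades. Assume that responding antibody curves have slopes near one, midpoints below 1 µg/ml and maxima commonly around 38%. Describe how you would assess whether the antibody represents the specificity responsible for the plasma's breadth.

Model answer. Many responses are smaller than the conventional definition of a positive allows. Tests designed for conspicuous cases systematically miss these, as when PCR sizing passes a fly line as normal although it lacks detectable protein, possibly through a small, distant lesion. Requiring an IC50 would likewise turn partly neutralized strains into resistant ones, falsely implying that other specificities are needed.

Plateaus below 50% do not exclude a shared specificity. I would fit unconstrained maxima and determine absolute IC20 for the whole panel. To validate that threshold, I would require no crossings by an irrelevant antibody and no broad coverage by weak ones. Ranking resistant viruses as equally least potent, I would then look for overlapping calls and a strong negative Spearman correlation with plasma ID50.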